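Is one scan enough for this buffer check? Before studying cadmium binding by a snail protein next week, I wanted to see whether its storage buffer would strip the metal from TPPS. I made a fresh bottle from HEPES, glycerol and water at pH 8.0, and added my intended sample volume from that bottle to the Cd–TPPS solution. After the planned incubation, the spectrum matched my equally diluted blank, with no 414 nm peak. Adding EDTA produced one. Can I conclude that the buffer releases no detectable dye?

You can. An absent peak becomes suspect when protein is in the cuvette, because protein can hold freed TPPS and shift its band toward 432 nm, concealing the release. Your bottle contains only HEPES, glycerol and water, so that cause is absent. The matching blank and the response to EDTA support the straightforward reading, and this result needs no repeat with detergent. Record no detectable release at that volume and incubation time. Once the snail protein goes in next week, include 0.1% SDS in both samples and blanks to suppress dye–protein binding.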